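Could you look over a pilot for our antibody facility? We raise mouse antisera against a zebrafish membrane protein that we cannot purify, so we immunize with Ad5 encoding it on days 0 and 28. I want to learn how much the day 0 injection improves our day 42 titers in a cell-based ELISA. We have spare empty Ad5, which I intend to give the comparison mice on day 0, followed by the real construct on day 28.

Make your main comparison group mice given buffer on day 0 and the construct on day 28. Empty Ad5 induces vector immunity that typically cuts, or even eliminates, responses to the later encoded protein, making your first injection look too useful.

Run all three groups together. Subtract the buffer group's mean log titer from the twice-immunized group's for your answer. Subtract it from the empty-vector group's to see what Ad5 itself does. Reports conflict, and antibodies sometimes increase, so test that difference in both directions. Assess T cells separately if you collect them.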